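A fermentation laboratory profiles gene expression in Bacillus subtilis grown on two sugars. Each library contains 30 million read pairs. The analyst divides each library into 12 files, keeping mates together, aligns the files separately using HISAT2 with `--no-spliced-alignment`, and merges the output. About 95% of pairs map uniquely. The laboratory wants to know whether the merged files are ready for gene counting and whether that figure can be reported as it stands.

Dividing a library matters when the alignment of one read depends on the reads that came before it. In its default spliced mode, HISAT2 carries discovered splice sites forward, and these appear to expose additional placements. Separate processes each discover fewer sites, so some multimapped reads end up labelled unique.

Here, spliced alignment is switched off. No process discovers junctions, and the 12 jobs therefore lose no junction information by working apart. The unique fraction can be read in the ordinary way, with no allowance for the number of files.

The analyst should proceed with the routine checks. Confirm that all 12 jobs finished and that their input counts sum to the library total. Calculate the unique percentage as 100 × total uniquely mapped pairs / total input pairs, summing the counts first in case the files differ in size. Sort and index the merged BAM file, check strandedness and ribosomal RNA content, and count fragments per gene. The two sugars can then be compared across biological replicates as usual.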